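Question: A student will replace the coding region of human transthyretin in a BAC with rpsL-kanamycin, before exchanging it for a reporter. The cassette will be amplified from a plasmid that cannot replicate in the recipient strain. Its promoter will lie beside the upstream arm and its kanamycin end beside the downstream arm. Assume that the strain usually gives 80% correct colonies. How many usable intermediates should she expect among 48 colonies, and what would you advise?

Model answer: Carried-over template is the familiar source of false positives, but this plasmid cannot replicate in the recipient.

The tempting calculation, about 38 clones, borrows a success rate from other constructs. That assumes that the new product is as easy to maintain as they were. A temporary construct must propagate just as a final one must, and its stability can depend on the orientation of an insert. Where it does, a typical efficiency can promise plenty while the usable yield is nothing.

The arm positions show that this cassette will point in the gene's direction. At human transthyretin, that arrangement fails to give stable intermediates, so she should expect few or none. Trusting the 80% figure would lead her to blame her technique and repeat the same design.

She should reverse the cassette, since the opposite orientation is recoverable at this locus. Neither its independent promoter nor its eventual removal makes direction irrelevant. Transcription into neighbouring DNA is a possible explanation, but the cause is unknown. There is also no established success rate for the reversed design, and at an untested locus she should try both.

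To reverse it, she keeps the 50-base arms and exchanges the two 24-base cassette-binding segments. She should prescreen in 96-well plates by PCR across both junctions, check positives by digestion and pulsed-field electrophoresis, and retransform. A usable clone retains its digest and streptomycin sensitivity after regrowth.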